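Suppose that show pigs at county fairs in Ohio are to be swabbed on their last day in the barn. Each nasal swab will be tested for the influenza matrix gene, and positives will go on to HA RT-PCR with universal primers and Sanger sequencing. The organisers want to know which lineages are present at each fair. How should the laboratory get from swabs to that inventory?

Begin with what it takes for a lineage to be counted. The swab must contain the virus, the matrix assay must detect it, and a separate HA reaction must produce readable sequence. For any lineage, the expected number of calls is therefore the number of positive swabs carrying it multiplied by the fraction that sequence successfully.

The matrix assay uses different primers, so a low Cq cannot show that this fraction is high. In European pig swabs it is below half for at least one universal HA set, and strong positives are among the losses. With so few calls, an uncommon lineage can vanish from an inventory.

Since choosing stronger swabs does not cure this, the reaction itself has to change. The pan-HA-SIV pool supplies separate pairs for avian-derived H1, human-derived H1, 2009 pandemic H1 and H3. With its own cycling, it regains some two thirds of the European failures, although most swabs beyond Cq 30 stay unreadable.

North American swine viruses differ from European ones, so neither fraction can be assumed for Ohio. The laboratory has to measure its own success, as follows.

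1. Pick about eight swabs covering the local lineages, all with matrix Cq below 28, so that scarce template is unlikely to explain a failure.

2. Run the universal set on each with its customary programme.

3. Run the same extracts with the pool, using 5 pmol of each primer, SuperScript III and Platinum Taq in a 25 µL one-step reaction. Reverse transcribe at 48°C for 30 min and denature at 94°C for 2 min. Cycle 45 times through 94°C for 30 s, 55°C for 30 s and 68°C for 40 s, and extend at 68°C for 2 min.

4. Include positive and no-template controls, sequence the products, and tally reliable reads by lineage.

A nearly complete tally across every lineage means the fairs can be typed with the universal set. With anything less, the laboratory should change to the pool for the lineages it recovers and seek regional primers for the others.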